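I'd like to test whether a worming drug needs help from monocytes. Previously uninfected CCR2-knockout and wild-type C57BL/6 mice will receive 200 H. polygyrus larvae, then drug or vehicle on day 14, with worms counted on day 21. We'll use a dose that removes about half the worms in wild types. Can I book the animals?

Most people would ask whether the drug is so strong that it hides any host contribution, but your half-effective dose answers that. The less obvious issue is that deficient animals must get through the invasive stage of infection before your experiment even begins. When setting up a model harms one strain disproportionately, what remains of that strain is a selected remnant, if anything remains at all. Both your knockout arms are exposed, so you could lose the comparison or attribute the peculiarities of survivors to drug action.

Without vaccination, CCR2 knockouts can die with bleeding into the intestine 7–9 days after 200 larvae. Nobody has established why. Vaccinated knockouts survive, but clear the worms you need to treat.

Book only a few knockouts for now. Agree humane endpoints, and follow weight, colour, posture and faecal blood on days 6–10. If they fail, pilot a lower larval dose for use in all groups, with a day 5–6 sample to compare establishment. That sample can't tell you about a drug given on day 14, so proceed with the genotype-by-drug test only if all four groups can stay largely intact, and report survival from the day of infection.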